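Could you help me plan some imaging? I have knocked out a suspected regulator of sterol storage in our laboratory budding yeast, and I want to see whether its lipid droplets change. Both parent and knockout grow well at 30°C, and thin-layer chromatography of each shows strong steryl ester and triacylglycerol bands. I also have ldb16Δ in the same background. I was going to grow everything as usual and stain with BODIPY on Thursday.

Your usual growth conditions are suitable. I would change them if your cells made steryl esters alone, because such cells have so few, small droplets at 30°C that even a seipin mutant looks nearly normal. They need a day at 37°C to show the defect clearly. Your chromatography shows plenty of triacylglycerol, so that concern does not apply, and extra heat would needlessly alter membrane lipids.

On Tuesday, set up at least three independent overnight cultures each of the parent, the knockout and ldb16Δ. The last lacks part of the seipin complex and will be your positive control.

On Wednesday, dilute them to OD600 0.1 in synthetic medium with 2% glucose and no inositol. Give them 24 hours at 30°C, shaking at 200 rpm.

On Thursday, check that they are healthy and have reached stationary phase. Stain with 1 µg/mL BODIPY 493/503, then record confocal stacks spanning whole cells, with identical settings throughout. Use a super-resolution mode if you have one.

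For the analysis, flatten each stack by maximum projection, threshold it, and divide touching objects by watershed. Filter for circularity of 0.8–1.0 and read each diameter from the long axis of a fitted ellipse. Check whether the filter has removed clusters. Aim for around 1,500 droplets per strain, plus droplet counts for at least 100 cells, including any that are empty.

Next, draw histograms with 0.05 µm bins, fit Gaussian and log-normal curves, and compare the fits by Akaike's information criterion. Base your judgment on the entire distribution, as a mutant can gain droplets at both extremes without shifting its average.

You should find ldb16Δ obviously abnormal. If it is, and your knockout tracks the parent across replicates, you can conclude that the deletion has no detectable effect on droplet morphology under these conditions.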